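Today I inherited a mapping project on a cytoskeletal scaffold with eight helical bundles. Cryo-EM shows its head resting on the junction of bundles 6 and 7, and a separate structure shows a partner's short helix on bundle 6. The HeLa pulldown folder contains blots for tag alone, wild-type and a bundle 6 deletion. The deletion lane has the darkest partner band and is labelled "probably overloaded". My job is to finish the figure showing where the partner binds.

I can check loading by dividing each partner band by its captured bait, and I will do that over at least three experiments. But I should be ready for the dark lane to be real. Deleting bundle 6 also removes part of the head's resting place. Seven related bundles might then become easier to reach, and even modest sites could together beat one good site that was usually covered. I have no reason to treat wild-type as maximal binding.

So the figure needs to separate recognition from access. Short fragments escape the closed fold, so I will test bundle 6 and each of the others individually, including one I expect not to bind. On the partner's side, I will remove the helix and ask whether the strong deletion band goes away.

If it does, and several bundles bind, my legend will say that bundle 6 is one of several sites for this motif. These blots do not measure conformation. Before writing that the scaffold opens, I need a separate activating mutation in the head, tested in both the intact and deleted backgrounds.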